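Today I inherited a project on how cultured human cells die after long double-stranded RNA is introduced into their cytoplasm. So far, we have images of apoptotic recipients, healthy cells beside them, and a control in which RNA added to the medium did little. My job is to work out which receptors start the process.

I know where the RNA was put, but I do not yet know everywhere it was detected. The healthy bystanders speak only to leakage. The medium control is weak too, because endosomal TLR3 can be active in a cell that stays alive. If PKR also blocks translation, the unstable inhibitor cFLIP disappears and the same input can kill through caspase 8.

So I need to remove the pathways singly and jointly. I will image normal cells and PKR, TRIF and double knockouts from 3 to 24 hours after delivery. I will also neutralise endosomes with 20 mM ammonium chloride for six hours beforehand, checking that stress granules persist.

Then I will rebuild the response, using 5 µg/ml external poly I:C, drug-activated PKR, and both. If one input spares nearly everything and the other spares half, independence predicts about half surviving. Much lower survival, dependent on TRIF, would point to cooperation.

This picture comes from HeLa and may not fit our cells. I will name TLR3 only if deleting it protects them.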